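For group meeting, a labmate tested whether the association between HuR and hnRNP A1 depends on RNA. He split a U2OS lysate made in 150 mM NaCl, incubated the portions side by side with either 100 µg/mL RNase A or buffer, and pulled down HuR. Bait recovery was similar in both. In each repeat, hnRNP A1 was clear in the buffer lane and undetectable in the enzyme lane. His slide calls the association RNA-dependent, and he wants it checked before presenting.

His reading is sound, and the slide can stay. The result that calls for caution in this assay is a partner that survives digestion at ordinary salt. Tightly packed messenger ribonucleoprotein particles can apparently keep RNase A away from their RNA, making a bridged partner seem independent of it. In that situation, one repeats the digestion at 450 and 600 mM NaCl, each with an enzyme-free control, before drawing a conclusion.

Here, hnRNP A1 was already released at 150 mM. The enzyme evidently reached the RNA that mattered, so extra salt has no protection to uncover. The parallel buffer incubation shows that the complex did not simply fall apart on the bench, and the similar HuR recovery rules out loss of bait.

He should finish with the usual quantification. For each repeat, he divides the hnRNP A1 signal by the HuR signal and expresses the treated value relative to the untreated one, noting that the treated band is below detection. He can then report that the association depends on accessible RNA.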